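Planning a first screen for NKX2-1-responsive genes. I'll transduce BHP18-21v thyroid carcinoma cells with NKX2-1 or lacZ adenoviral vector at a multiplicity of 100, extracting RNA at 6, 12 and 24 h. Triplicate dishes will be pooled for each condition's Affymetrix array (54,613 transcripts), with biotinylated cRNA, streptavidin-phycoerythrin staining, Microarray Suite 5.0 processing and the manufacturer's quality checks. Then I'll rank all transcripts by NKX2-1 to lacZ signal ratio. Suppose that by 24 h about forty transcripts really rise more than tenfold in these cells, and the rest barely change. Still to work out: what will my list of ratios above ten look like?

A transduced cell takes up vector within the first hours and must then make NKX2-1 before its targets can respond, so little is expected at 6 h and much more by 24 h. It also reacts to the adenovirus, but lacZ cells receive the same dose, so that response should largely cancel. A strongly induced message becomes abundant cRNA, binds its probes and stains well above background.

A transcript that the cell never makes also receives a number. Its probes spend the hybridisation collecting stray cRNA, with perfect-match and mismatch probes ending up about equally bright. Microarray Suite 5.0 subtracts an adjusted mismatch value and returns a small, positive and very unstable signal. The same absent transcript can read 2 on the lacZ array and 30 on the NKX2-1 array, giving a fifteenfold ratio. Pooling dishes cannot average out this noise because it arises afterwards, and both arrays can pass their quality checks.

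Tenfold errors are very rare for well-expressed transcripts, but roughly 25,000 to 30,000 probe sets are likely to sit near background. Only about 0.15% of those need to cross the threshold to equal the forty real responses. If their log2 ratios have a standard deviation of roughly 1.3 to 1.6, about 0.5–2% will cross it, giving a few hundred false entries. Meanwhile, some real targets starting below background will have their ratios compressed below ten.

The 24 h list will therefore probably contain hundreds of transcripts, mostly near-background artefacts, with many of the true forty scattered among them. Even the 6 h list may be long. Before ranking, the analysis should require a Present call in the NKX2-1 sample and an Increase call against lacZ, and floor low signals near the noise level. Requiring Present in lacZ would discard genes switched on from silence. Candidates rising at both 12 and 24 h deserve priority for RT-qPCR confirmation.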